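Skimming, I'd have blamed noise for poor calcium measurements in dual-energy CT, which tells materials apart using two X-ray energies. But cleaner images don't cure them. The software adjusts for body size by an amount suited to iodine, and calcium needs less.

Then there's the worm gonad, where nuclei supposedly advance one row an hour. That figure averages in their brisk early movement, so it makes the slower late stages seem briefer than they are. In both cases the observations can be sound while the conversion belongs to something else.

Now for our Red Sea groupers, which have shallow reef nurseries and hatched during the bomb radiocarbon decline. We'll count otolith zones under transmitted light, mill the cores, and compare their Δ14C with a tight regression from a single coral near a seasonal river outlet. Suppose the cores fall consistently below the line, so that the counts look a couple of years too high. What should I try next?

Before recounting, I should notice that my conversion is second-hand too. An inherited rule pulls expectations toward its origin, and more careful measurement leaves that pull intact. The coral corresponds to the iodine setting or the average speed, and the groupers to the case it was never fitted to. If it's higher than they are, correct ages would produce exactly this pattern. Trimming counts until the cores matched would make the fish too young.

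I can only suspect that here. Still, in the north Caribbean a tightly fitting coral can exceed local otoliths by about 5‰ even near a river, so our outlet is no guarantee of a low reference.

Next, then, I'd find 25 to 30 archived otoliths with capture dates, from several sites over about three decades, and mill the outer 0.2 mm beside the sulcus. After dating each sample to the middle of its growth period, I'd compare their slope and level with the coral's. If the reference is at fault, these edges should fall below it too, and I'd retest the original counts against their line. If they match the coral, I'd go back to the sections.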